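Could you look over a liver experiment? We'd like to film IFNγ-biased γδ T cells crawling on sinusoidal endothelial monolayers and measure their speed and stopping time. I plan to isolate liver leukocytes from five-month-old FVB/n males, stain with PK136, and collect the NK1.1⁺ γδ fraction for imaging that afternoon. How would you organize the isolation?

Collecting NK1.1⁺ cells is standard in C57BL/6J, where the stain favors CD27⁺, IFNγ-biased γδ T cells, but it could leave you filming the opposite subset. In lung and lymph nodes of young females from one FVB/n colony, it favors CD27⁻, IL-17-biased cells. For male liver, treat that as a possibility to check.

The cause is unsettled. The same receptor might sit on different cells, or PK136 might recognize a related receptor in FVB/n. Your plan is identical under either explanation.

Before imaging, stimulate pooled liver cells for three hours with PMA, ionomycin and brefeldin A. Costain NK1.1, CD27, IFNγ and IL-17A, including C57BL/6J, unstimulated and fluorescence-minus-one controls. Compare each marker's positive cells with the whole live CD3⁺ TCRδ⁺ population. A useful marker raises the share making IFNγ and lowers the share making IL-17A. This comparison selects a gate without revealing the mechanism.

Even a passing CD27 gate has unproven purity and recovery when used for sorting here. If CD27 alone meets both conditions, try it for your first movies and leave NK1.1 ungated.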